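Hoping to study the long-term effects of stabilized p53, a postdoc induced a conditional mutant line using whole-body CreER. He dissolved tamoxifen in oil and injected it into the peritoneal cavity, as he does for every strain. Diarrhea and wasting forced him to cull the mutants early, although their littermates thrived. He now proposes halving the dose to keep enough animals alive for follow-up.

I would keep the dose and move the injection under the skin. Less tamoxifen may leave more cells unswitched, so any survivors would be hard to interpret. Meanwhile, the illness may reflect intraperitoneal delivery acting on a gut whose p53 is ready to fire. Thriving littermates do not exclude this, because the damage takes both conditions. Subcutaneous delivery can spare the intestine while recombining about as well.

Once the animal protocol allows it, he should try his original schedule subcutaneously in a handful of mice. A suitable course above 20 g is 3 mg once, followed by 2 mg daily for three days, but any comparison between routes must use equal doses. He needs daily weights, intestinal histology, and proof of switching from PCR and p53 staining. Plasma lipase, ALT and AST will help catch pancreatic or liver damage that weight misses.

This remedy has little testing beyond a single allele, and it will not save mice lacking Mdm2 entirely. The pilot should decide whether he breeds a full cohort.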